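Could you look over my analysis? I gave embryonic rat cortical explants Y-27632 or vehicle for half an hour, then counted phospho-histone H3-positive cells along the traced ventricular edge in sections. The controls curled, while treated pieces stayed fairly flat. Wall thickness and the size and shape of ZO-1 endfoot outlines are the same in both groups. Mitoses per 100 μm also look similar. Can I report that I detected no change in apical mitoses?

Yes, use the densities as they stand. They would need multiplying by an expansion factor if treatment had thinned the wall and enlarged the endfeet, which can happen with nocodazole. That response isn't seen uniformly across labs, so it is worth checking, and your matching thickness and ZO-1 outlines already do so. Curling alone doesn't alter a length traced along the curve.

Calculate one density per explant and compare groups as usual. Include the confidence interval for the difference so readers can see how large an effect remains possible.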